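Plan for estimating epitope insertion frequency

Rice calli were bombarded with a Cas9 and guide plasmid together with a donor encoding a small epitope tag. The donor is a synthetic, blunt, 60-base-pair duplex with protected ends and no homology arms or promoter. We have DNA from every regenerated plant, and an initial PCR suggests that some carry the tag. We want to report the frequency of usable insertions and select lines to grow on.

Faulting this donor for lacking a promoter would confuse two repair routes. Testing U6 at both ends matters for long, Agrobacterium-delivered templates, where opening the duplex may assist homology-directed repair. This short duplex has no arms and is captured by end joining, so ordinary genotyping is appropriate.

We will amplify across the target and sequence both junctions, checking orientation, copy number and reading frame. We will divide the number of independent plants with a correct insertion by the number of independent plants screened, report a binomial confidence interval, and confirm inheritance in selected lines.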